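Anyone running comet assays would assume that the repair inhibitors merely reveal DNA damage caused by the test chemical. I've been reading that a dose tolerated by bronchial monolayers raises damage by itself in differentiated airway cultures. Their greater susceptibility is unexplained, but the raised controls leave less room for a response.

What I take from this is that a baseline can generate the very signal it is supposed to lack.

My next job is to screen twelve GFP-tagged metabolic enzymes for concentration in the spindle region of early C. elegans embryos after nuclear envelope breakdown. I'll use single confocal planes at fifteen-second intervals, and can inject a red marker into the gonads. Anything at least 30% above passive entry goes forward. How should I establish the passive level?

Every candidate will face the same baseline, so any signal it generates counts against them all. My marker corresponds to the inhibitor-treated cultures, and its spindle brightness to their background damage. If it were enriched 1.3-fold, an enzyme enriched 1.5-fold would score 1.15, and I'd discard a hit.

The comet remedy is to titrate downward, whereas I need the right polymer. Dextran would have been my reflex, but it accumulates in this region, with little difference in timing between sizes. Polyethylene glycol (PEG) doesn't, for reasons nobody knows. I'll start with nonreactive rhodamine-PEG at an estimated 20–40 kDa, allowing at least three hours after injection. Before screening, I'll check that intact pronuclei exclude it and that its spindle-to-cytoplasm plateau is near one, using free GFP in separate embryos as a second reference.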